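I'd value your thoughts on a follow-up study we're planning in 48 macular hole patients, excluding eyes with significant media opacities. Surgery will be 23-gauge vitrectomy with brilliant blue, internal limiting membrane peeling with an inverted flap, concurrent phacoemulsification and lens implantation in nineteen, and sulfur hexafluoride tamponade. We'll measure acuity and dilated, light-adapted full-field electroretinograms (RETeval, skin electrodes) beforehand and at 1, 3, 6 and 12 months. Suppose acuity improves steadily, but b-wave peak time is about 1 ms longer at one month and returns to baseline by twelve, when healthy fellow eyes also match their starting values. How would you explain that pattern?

Your two measurements sample different tissue. Acuity depends on the fovea, where hole closure and gradual restoration of the photoreceptor layers can bring improvement for many months. The light-adapted full-field b-wave comes mainly from cone-driven bipolar cells across the whole retina, and the macula contributes only a small share. Acuity can therefore improve while the b-wave slows, and a delay points to an influence extending beyond the hole or the peeled area.

A shift of 1 ms on a peak time of roughly 30 ms is small. It would mean little in one eye, but can be detected as a paired average across 48. Skin electrode placement affects amplitude much more than timing, and the stable fellow eyes argue against long-term measurement drift accounting for the recovery.

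I would consider whether altered optics could explain it, since a dimmer retinal stimulus can change timing and nineteen eyes receive a new lens. However, you have excluded significant opacities, so the change in transmission should be modest, and an implant's effect would persist at twelve months. Cataract developing in the remaining phakic eyes would have a growing effect with time. Sulfur hexafluoride is normally absorbed in two to three weeks, before your first postoperative recording. None of these fits a delay that is present at one month and then fades.

That time course does fit recovery from surgery. Postoperative inflammation, irrigation, pressure changes, illumination, dye and gas exposure could each contribute, although your design cannot separate them because every operated eye shares them.

I would interpret the pattern as a mild, reversible slowing of the retina-wide cone pathway after the operation as a whole, alongside steady foveal recovery from the repair, with no lasting impairment detectable in b-wave timing at one year.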